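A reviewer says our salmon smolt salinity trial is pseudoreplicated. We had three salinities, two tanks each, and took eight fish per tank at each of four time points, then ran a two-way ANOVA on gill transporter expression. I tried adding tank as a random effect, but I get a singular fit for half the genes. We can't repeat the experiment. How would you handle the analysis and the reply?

The reviewer is right that salinity was applied to tanks, but you have replicate tanks, so this can be fixed by reanalysis. A singular fit usually means the tank variance has been estimated as zero, which is common with only six tanks and doesn't show that tank effects are absent.

1. Average the eight fish in each tank at each time, using delta Ct or log expression, to give 24 values per gene.
2. Run a split-plot ANOVA, with salinity between tanks and time within them. In R, use aov(y ~ salinity * time + Error(tank)), with all predictors as factors and six unique tank labels. Salinity is tested on 2 and 3 degrees of freedom, time on 3 and 9, and the interaction on 6 and 9.
3. As a sensitivity check, fit the fish-level mixed model with tank and tank-by-time random effects and Kenward-Roger degrees of freedom, keeping the same structure for every gene. Make this the main analysis if your numbers are badly unbalanced.
4. Report fold changes with confidence intervals, control the false discovery rate across genes, and plot tank means over the individual fish so readers can see how well the duplicates agree.

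Expect some salinity effects to lose significance. The interaction has more error degrees of freedom and may be your real question anyway. Describe effects that no longer pass as uncertain, and avoid dropping tank to rescue them, since that recreates the original objection.

The reply could read: "We agree that tank is the experimental unit for salinity and have reanalysed all genes using tank means in a split-plot ANOVA. Mixed models are provided in the supplement. Because several gave tank variance estimates of zero, we base our conclusions on the tank-level analysis. We now report effect sizes with confidence intervals and acknowledge that two tanks per treatment limits power." Follow that with a short list of which conclusions held and which you've softened.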